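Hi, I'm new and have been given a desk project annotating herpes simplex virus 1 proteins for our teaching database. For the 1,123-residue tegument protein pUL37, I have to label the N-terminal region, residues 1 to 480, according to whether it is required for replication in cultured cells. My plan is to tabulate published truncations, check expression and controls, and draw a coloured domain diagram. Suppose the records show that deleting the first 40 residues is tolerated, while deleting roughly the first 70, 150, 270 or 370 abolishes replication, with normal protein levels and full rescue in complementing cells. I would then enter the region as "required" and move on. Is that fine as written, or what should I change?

Four deletions that abolish replication look persuasive, but I should ask what else could produce that pattern if the virus did not actually need residues 1 to 480. An unrelated mutation elsewhere in the genome is one candidate. Full rescue in complementing cells makes that very unlikely and places the defect in pUL37. Simple loss of the protein is another, and normal protein levels dispose of it.

Abundance does not tell me whether the protein is properly folded, though. Every lethal construct leaves part of the region behind, from about 410 residues down to about 110. If the region folds as a unit, cutting into it could leave a misfolded stump that aggregates, mislocalises the protein or obstructs the C-terminal portion. Removing the whole unit might then be tolerated even though removing part of it is lethal. The harmless 40-residue deletion fits either account, since it may just trim the edge of the fold.

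Does the rescue exclude this? It argues against a fragment that strongly poisons the normal protein supplied by the cells. It says nothing about a stump that disables only the molecule it is attached to, because the complementing copy would work regardless. Nor are the four failures independent confirmations, since they could all share that same flaw.

The label makes a claim about what happens when the region is absent, and none of these records tests that. The informative construct would remove essentially all 480 residues and leave the rest intact. The region may well be essential, but I cannot turn that possibility into a teaching fact, and I have no grounds here to call it dispensable either.

I would keep the table and diagram but enter the region as "requirement not established", noting that deleting residues 1 to 40 is tolerated, deleting roughly 70 to 370 residues abolishes replication, and these records include no complete deletion. I am confident the evidence stops there. Interference from the leftover fragment is an unproven risk, but enough to withhold "required".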